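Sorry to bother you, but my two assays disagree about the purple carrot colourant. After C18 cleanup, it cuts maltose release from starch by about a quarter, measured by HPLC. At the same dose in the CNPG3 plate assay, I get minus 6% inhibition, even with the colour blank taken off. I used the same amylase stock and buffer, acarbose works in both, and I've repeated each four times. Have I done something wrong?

Probably not. Even after cleanup, purple carrot preparations can inflate apparent chloronitrophenol release at 405 nm enough to hide inhibition of this size. That may not hold for every preparation, so check yours. CNPG3 is also tiny, so it can miss inhibitors that bind starch or hinder the enzyme's grip on long chains. Acarbose is colourless and blocks the active site, so it works in both.

I'd trust the starch result for digestion, after three checks:

1. Spike maltose into a stopped reaction with and without colourant. Equal recovery rules out a measurement loss. Check that maltotriose falls too in your existing traces.
2. Run chloronitrophenol standards with and without colourant, and compare slopes and final pH. A colour blank won't catch changes in the product's absorbance, and acid left from cleanup can affect either assay. If the pH shifts, dry off the acid or strengthen the buffer.
3. Preincubate the colourant for 15 minutes with either starch or enzyme, then start the reaction with the other. Stronger inhibition with starch first suggests starch binding. Match enzyme concentrations between assays if you can, since extra enzyme can mask inhibition.

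If recovery and pH are fine, run five doses by HPLC and report that the colourant slows starch hydrolysis. The cause of inflated rates is unproven, so even if the standards match, follow CNPG3 cleavage by HPLC or calorimetry at the same dose before calling it unaffected. Inhibition there would point to the plate readout, and none to a real substrate difference.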